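Confirmation tests in a water laboratory are meant to establish whether a colony is Legionella pneumophila. It should need cysteine and clump antibody-coated beads. For unknown reasons, some real isolates fail both tests, so contamination is undercounted.

Microscopists counting mast cells in living skin may pick out the brightest spots. But cells whose fluorescence decays slowly are much dimmer there, again unexplained, and can be missed. In both fields, a description of the familiar specimen has become an entry requirement.

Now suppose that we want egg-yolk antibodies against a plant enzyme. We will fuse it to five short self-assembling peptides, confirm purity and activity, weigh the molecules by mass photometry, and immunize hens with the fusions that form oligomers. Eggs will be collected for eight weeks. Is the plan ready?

Oligomer formation is our cysteine test, our bright spot. Any effective fusion lacking it never reaches a hen, so we would undercount successes and credit them all to assembly.

In mice, a fusion that looks monomeric by light scattering can substantially outperform unfused antigen, perhaps through weak association in crowded tissue. For hens and mass photometry this is only a suspicion, but test it before excluding anything. Keep the pure, active, apparently monomeric fusions. Slower release from an immobilized binding partner might reveal something that sizing misses, but only immunization can decide. So amend the plan to inject those fusions too, alongside unfused enzyme at matched dose and adjuvant, and compare yolk titers.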